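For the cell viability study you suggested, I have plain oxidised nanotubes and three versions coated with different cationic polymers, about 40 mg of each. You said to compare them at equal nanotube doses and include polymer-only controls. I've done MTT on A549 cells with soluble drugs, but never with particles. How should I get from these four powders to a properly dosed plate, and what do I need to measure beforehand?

Measure polymer content first, because equal powder masses won't contain equal amounts of nanotube. Assuming your polymers contain nitrogen, send about 5 mg of each washed, dried powder and the exact polymers used for CHN analysis. The polymer fraction is (coated N minus plain N)/(polymer N minus plain N), and the rest is nanotube. At 20% polymer, 100 µg/mL of nanotubes needs 125 µg/mL of powder, and its matching control is 25 µg/mL of polymer.

TGA under nitrogen is a fallback, but needs validating. In air or oxygen, coated tubes may burn with the polymer even where plain tubes are stable, inflating both your doses and your controls.

- Weigh about 5 mg in a powder enclosure and make stocks at 1 mg/mL of nanotubes in sterile water. Bath sonicate for 15 to 30 minutes, keeping them cool.
- Check zeta potential in dilute salt, and aggregation in complete medium at 0 and 24 hours. Streak some stock on agar to check sterility.
- Seed about 8,000 cells per well in 96-well plates the day before.
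- Dilute into complete medium just before dosing, trying twofold steps from 100 to 1.6 µg/mL. Keep water and serum content constant, and mix before each transfer because tubes settle.
- Expose triplicate wells for 24 hours, including vehicle, polymer-only and killed-cell controls. Repeat on three separate days.

I'd swap MTT for WST-8, since nanotubes bind MTT's insoluble formazan and can give false toxicity. Wash the cells, incubate with reagent, spin the plate, and read the transferred supernatant at 450 nm. Include cell-free nanotube wells at every dose to catch interference, and confirm key results by cell counting.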